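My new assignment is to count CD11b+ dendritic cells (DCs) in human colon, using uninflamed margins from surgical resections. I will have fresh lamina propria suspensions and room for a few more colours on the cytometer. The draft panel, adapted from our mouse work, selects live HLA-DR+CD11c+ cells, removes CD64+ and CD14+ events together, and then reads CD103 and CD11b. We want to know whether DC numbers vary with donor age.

Before copying that exclusion, I should recall what it does in healthy mouse colon. There, the CD64−CD24+CD103−CD11b+ gate contains conventional CD14− DCs, CD14+CD26+ DCs and CD14+CD26− macrophages. Removing CD14+ cells loses DCs, while relying on CD64 alone counts macrophages as DCs. Whether human colon shares this pattern is not established, so I need to look at my own material.

I will give CD14 its own channel and stain a few specimens for CD14 and CD26 together, including a CD26 isotype control. Then I will inspect the CD64− DC gate before any CD14 exclusion. Conventional macrophages in the same tube will show whether the CD14 stain works.

If they stain well and my gate holds negligible CD14+ cells, the draft gate stays. Otherwise, I will count CD14−CD26+, CD14+CD26+ and CD14+CD26− cells separately for every donor, matching colon regions. I will report them by phenotype, since DC or macrophage names would need functional confirmation in human cells. The pilot comes first, before I fix the panel.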